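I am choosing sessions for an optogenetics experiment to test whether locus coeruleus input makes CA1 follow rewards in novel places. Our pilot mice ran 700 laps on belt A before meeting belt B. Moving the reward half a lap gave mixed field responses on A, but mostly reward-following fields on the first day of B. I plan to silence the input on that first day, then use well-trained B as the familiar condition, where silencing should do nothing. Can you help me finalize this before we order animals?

First find out whether the effect you hope to block depends on novelty. B is both unfamiliar and second, and a second environment with the same task can stay mostly goal-referenced after it is well learned. Trained B might then be a misleading familiar control. This persistence is thinly documented, and other setups retain substantial spatial coding for reasons nobody knows, so extend your pilot without silencing.

1. Counterbalance the belts, and measure the first-belt baseline before introducing the second.
2. Test the second on day one and after 700 laps, recording about 100 laps on each side of the reward move.
3. Give control mice equally timed tests on their first belt alone, to capture the effects of time and repeated moves.
4. Compare goal-referenced, space-referenced and intermediate fractions mouse by mouse.

If the second belt returns toward baseline, your novelty experiment is justified. If its bias remains while controls hold steady, reframe the question around prior experience, and use the first belt, before any switch, as the familiar condition. Either way, do not pool trained A with trained B.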